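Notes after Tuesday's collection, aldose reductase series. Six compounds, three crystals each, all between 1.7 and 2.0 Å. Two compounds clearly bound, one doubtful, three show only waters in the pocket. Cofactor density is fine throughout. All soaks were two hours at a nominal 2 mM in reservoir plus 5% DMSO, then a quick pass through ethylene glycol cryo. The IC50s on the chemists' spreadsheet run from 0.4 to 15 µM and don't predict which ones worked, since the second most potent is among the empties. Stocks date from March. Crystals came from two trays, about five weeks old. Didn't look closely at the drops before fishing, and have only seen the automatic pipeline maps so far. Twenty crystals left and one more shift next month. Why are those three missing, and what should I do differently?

My best bet is that the three missing compounds never dissolved at anything like 2 mM. Solubility in reservoir with 5% DMSO needn't track potency, and the two hits show that the pocket is accessible in this crystal form. In order of likelihood:

1. The compounds precipitated. I'll make up each soak without crystals and inspect it after two hours, then spin it and check the supernatant by UV or HPLC. For poor dissolvers, I'll try 10 to 15% DMSO or some PEG 400, testing a spare crystal first.
2. The soaks were too short, or ligand washed out in the cryo. Sparingly soluble compounds load slowly, so I'll soak overnight in a larger drop and include compound in the cryo.
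3. The March stocks have degraded or precipitated after taking up water. I'll ask the chemists for LC-MS and make fresh ones from solid.
4. Those compounds need a conformation that the lattice resists. Aldose reductase opens its specificity pocket around Leu300 for some inhibitors, so I'll check whether the empties carry the bulkier groups. That would call for cocrystallization.

Before using any crystals, I should go through the maps myself, since pipelines can fill weak ligand density with waters. I'll delete the pocket waters, refine again and inspect the difference maps near Tyr48, His110 and Trp111, comparing all three crystals for each compound. That, the mock soaks and the LC-MS should separate most of these causes in a day or two.

Of the twenty crystals, two go to DMSO tolerance, two to a known binder as a control, and three to each of the four unresolved compounds, leaving four spare. I'll inspect every drop before fishing and record its tray.

As a fallback, I'll set up seeded cocrystallization this week so it has time to grow, incubating dilute protein and cofactor with about 100 to 200 µM compound before concentrating.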